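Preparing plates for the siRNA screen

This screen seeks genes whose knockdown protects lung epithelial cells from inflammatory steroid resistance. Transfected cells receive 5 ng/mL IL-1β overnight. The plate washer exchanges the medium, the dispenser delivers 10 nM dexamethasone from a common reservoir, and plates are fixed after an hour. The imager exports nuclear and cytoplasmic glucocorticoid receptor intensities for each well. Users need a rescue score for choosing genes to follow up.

1. Prepare a second reservoir that delivers dexamethasone with IL-1β at a final 5 ng/mL, and use it for all inflamed screening wells. The washer removes the overnight cytokine, and inhibition appears to need both priming and continued signaling. Without replacement, expect nearly normal nuclear receptor and a hit list driven by noise or unrelated effects.

2. Record what each well contains before and after washing. Do the same for any protocol used to set acceptance limits, because "sustained" treatment may include the steroid hour.

3. Qualify the assay with four steroid arms: cytokine in neither phase, before only, during only, and both. Wash them identically so that handling cannot explain differences. Add vehicle and cytokine-only wells to establish baselines.

4. Convert nuclear intensities to percentages of steroid alone. Expect about 70 for both phases and about 100 for either alone. Over independent runs, calculate (both − before only) − (during only − neither), where a negative value indicates more than additive inhibition. These expectations rest on one cell line, so verify them in transfected cells.

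5. Validate the deficit by titrating IL-1β, blotting cell fractions, and reversing it with 1 µg/mL IL-1 receptor antagonist. This shows that the assay window reflects cytokine signaling.

6. Score rescue as 100 × (X − I)/(S − I). X is the knockdown with continuous cytokine, I is nontargeting siRNA with continuous cytokine, and S is nontargeting siRNA without cytokine, all given steroid. Reject plates where S and I are not clearly separated, since a denominator near zero makes scores meaningless.

7. Retest hits with and without cytokine, reporting nuclear, cytoplasmic and total receptor. A knockdown may raise receptor abundance without restoring transport.

8. Check function with several genes, including FKBP51, TTP and IRF8, because GILZ and DUSP1 may show no deficit to rescue.

9. Before screening for lasting resistance, vary the interval between washout and steroid to establish whether any deficit persists.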